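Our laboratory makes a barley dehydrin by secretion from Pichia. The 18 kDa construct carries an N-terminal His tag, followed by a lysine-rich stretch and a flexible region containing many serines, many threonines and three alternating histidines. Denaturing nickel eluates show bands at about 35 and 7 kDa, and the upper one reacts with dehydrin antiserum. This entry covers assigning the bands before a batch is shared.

The lysines lie between the tag and a region that could both acquire O-glycans and bind nickel. A yapsin cut there could leave a tagless fragment that runs high and still copurifies, so neither position nor capture proves completeness.

1. Map those cuts to predict fragments. Treat binding through native histidines as probable unless you test it by mutation.
2. Edman sequence both bands, allowing for mixed starts, because this directly exposes N-terminal loss. Allow about 110 Da per remaining residue as a mass ceiling.
3. Compare anti-His and dehydrin blots, ideally including a C-terminally tagged version, to locate each end. Keep a stained gel because the small band may escape blotting.
4. Check glycosylation by periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. A downshift supports mannosylation but cannot establish length.
5. Repeat the purification with protease inhibitors to learn whether cutting happened beforehand, as an unchanged pattern would suggest.

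Share the 35 kDa material as "possibly truncated" unless both ends are demonstrated.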